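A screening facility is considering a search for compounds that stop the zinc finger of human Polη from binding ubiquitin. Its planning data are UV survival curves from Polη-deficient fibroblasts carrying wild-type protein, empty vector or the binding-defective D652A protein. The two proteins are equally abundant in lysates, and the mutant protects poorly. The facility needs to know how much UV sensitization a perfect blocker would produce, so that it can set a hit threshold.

A threshold taken from D652A could demand more than blocking ubiquitin binding can deliver. Such mutants can accumulate poorly on chromatin and protect much less than Polη lacking the finger altogether. First test residues 1–511 with a C-terminal nuclear localization signal, and immunoblot chromatin fractions with and without UV. If D652A is depleted and rescues worse, plan around the truncation's deficit relative to full-length protein mutated in PIP2, the PCNA-binding box it also loses. Mutate the remaining PIP boxes in both to reveal redundancy. Expect partial sensitization, and treat the forecast as approximate because the truncation removes other sites too.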